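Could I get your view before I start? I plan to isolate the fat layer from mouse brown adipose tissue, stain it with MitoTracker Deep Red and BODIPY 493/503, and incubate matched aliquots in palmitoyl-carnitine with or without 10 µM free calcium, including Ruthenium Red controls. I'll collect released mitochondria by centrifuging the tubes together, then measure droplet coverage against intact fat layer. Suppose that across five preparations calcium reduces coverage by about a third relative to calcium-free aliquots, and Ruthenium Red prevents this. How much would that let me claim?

Let's start with the spin, because droplets float while mitochondria sink, and centrifugation can strip one from the other. That could lower coverage in every tube relative to intact fat layer. But our one-third reduction is measured against calcium-free aliquots spun alongside, and the Ruthenium Red tubes feel the same force. To explain the result, stripping would have to be consistently harsher in just the calcium-only tubes across five preparations, which is implausible. Calcium might weaken contacts that the spin then breaks, but that is still a calcium effect on attachment.

Next, could we be losing dye while the mitochondria stay put? Calcium uptake can depolarise them, and MitoTracker Deep Red loading depends on potential. However, we stain before treatment, and this dye is largely retained once loaded. Dimming would have to push a third of the mitochondrial outline below our detection threshold, so it is the less likely reading. We are already collecting the released fraction, and finding more mitochondrial protein there would confirm physical release.

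Finally, what does the rescue tell us? Ruthenium Red blocks the uniporter, so it points to calcium entering the matrix, although the drug is not perfectly selective. It would block both an orderly matrix signal and swelling through permeability transition. With sustained 10 µM calcium and a fatty acyl fuel, swelling is a credible route, so we should leave the mechanism open. A cyclosporin A arm and an integrity check would help distinguish the two.

So we can claim that, in isolated brown fat droplets supplied with palmitoyl-carnitine, calcium reduces mitochondrial coverage by about a third in a Ruthenium Red-sensitive manner, most likely because calcium uptake promotes detachment. The centrifugation does not undermine that comparison. We would not yet have identified a tether, or shown that the release is a regulated process in living adipocytes.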